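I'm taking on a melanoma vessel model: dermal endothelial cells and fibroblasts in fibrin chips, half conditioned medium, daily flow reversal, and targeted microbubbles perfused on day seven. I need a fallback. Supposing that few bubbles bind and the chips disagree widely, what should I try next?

My instinct is to condition harder, but that means increasing an already strong input without knowing whether I've passed its best level. Overdriven systems often turn out more defective product. Heavy induction of the fluorescent protein smURFP leaves most chains unpigmented, probably by outpacing the bacteria's pigment production.

My defective product would be marker-rich vessels that bubbles can't enter. Colorectal medium at half or more makes perfusion unreliable. If melanoma medium does too, I'd blame scarce target and worsen the real fault.

So I'll go down, to one-third and one-quarter from 48 hours. I'll stop supplemental VEGF and FGF at 24 hours, pilot continued supplementation too, and give both schedules cell-free medium controls. Bubbles go in only once a dose alters morphology and reliably admits 70 kDa dextran on day seven.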